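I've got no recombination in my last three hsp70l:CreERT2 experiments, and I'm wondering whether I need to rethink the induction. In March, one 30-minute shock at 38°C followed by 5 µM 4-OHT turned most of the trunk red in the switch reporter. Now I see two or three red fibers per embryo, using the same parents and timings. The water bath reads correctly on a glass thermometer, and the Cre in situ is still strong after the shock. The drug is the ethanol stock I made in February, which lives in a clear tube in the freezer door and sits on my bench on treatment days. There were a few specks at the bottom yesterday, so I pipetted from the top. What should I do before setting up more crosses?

Replace the 4-OHT before changing the induction. It deteriorates with light and repeated handling, and the specks suggest precipitation, so you were probably pipetting a depleted solution. Your strong in situ shows that the shock still works.

Dissolve fresh powder, preferably at least 98% Z isomer, at 5 mM (about 1.9 mg/ml) in absolute ethanol, warming until clear. Store single-use aliquots, tightly capped and wrapped in foil, at minus 80°C or the back of the minus 20. Before use, heat one at 65°C for ten minutes, vortex, and dilute 1:1,000 into embryo medium. Add it straight after the shock and keep the dishes dark.

Test this on one clutch, with about twenty shocked embryos each in fresh 5 µM, fresh 10 µM, the old stock and ethanol alone. Score red fibers one and two days later. If fresh drug restores the March result, discard the February tube and carry on. Heating the old stock may recover some activity, but I wouldn't trust its dose.

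If fresh drug also fails, check that the reporter's default color is still bright, and inject Cre mRNA into some reporter embryos. Poor switching there implicates the reporter, so try other carriers. Good switching points back to the drug or its delivery, so try another lot, or endoxifen, which is more stable.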